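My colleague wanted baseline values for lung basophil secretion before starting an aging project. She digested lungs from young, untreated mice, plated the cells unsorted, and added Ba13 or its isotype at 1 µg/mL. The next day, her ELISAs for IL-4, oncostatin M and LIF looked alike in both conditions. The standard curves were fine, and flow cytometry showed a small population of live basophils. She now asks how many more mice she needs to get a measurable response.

The usual response to a flat plate is to enrich the cells or buy a more sensitive kit, but both assume that the stimulus worked. Here that is the weakest assumption. Ba13 binds CD200R3 and activates basophils in other preparations, yet at her dose it can fail in digested lung, where the basophils do express the transcript. The reason is unsettled. Her plate therefore does not show that the cells are too few or unresponsive.

The main correction is to switch to the anti-FcεRIα clone MAR-1, which can induce all three cytokines from naive lung without enrichment, IL-3 or added IgE. She should also harvest sooner, because by the next day background has grown and the rise in LIF has gone. Earlier sampling alone is unlikely to rescue Ba13.

I recommend this repeat.

1. Mince perfused lungs into supplemented DMEM containing collagenase IV at 1.6 mg/mL and DNase I at 100 µg/mL.
2. Incubate at 37°C for 45 minutes, drawing the suspension through an 18-gauge needle at the 30-minute mark.
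3. Strain through a 70 µm filter and lyse erythrocytes.
4. Dispense one million cells per well into a 96-well plate, in 200 µL of DMEM plus serum.
5. Add 1 µg/mL MAR-1, its isotype or medium alone.
6. Remove supernatants for ELISA at 3 hours, and score IL-4 above isotype as activation.

Because other laboratories have had mixed results, she should keep some Ba13 wells and verify the difference herself. Higher doses, plate-bound Ba13 and priming remain open options that would need piloting against MAR-1.

Finally, she should stain for FcεRIα and c-Kit to assess mast cell contamination. Even a clean stain will not settle the source, since neutrophils express oncostatin M transcripts and MAR-1 recognizes some Fcγ receptors. That conclusion requires removing or purifying the basophils.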